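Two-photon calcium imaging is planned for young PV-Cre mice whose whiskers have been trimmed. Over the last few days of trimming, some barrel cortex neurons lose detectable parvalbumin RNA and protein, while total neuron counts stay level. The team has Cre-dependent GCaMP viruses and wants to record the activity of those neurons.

**1. Must the team breed in a reporter allele?**

It may not need to. Cells that recently lost parvalbumin can retain enough Cre to activate a virus.

**2. What decides the matter?**

Costain Cre with parvalbumin protein, and separately with its RNA, at the injection age. Access is indicated if trimming raises the fraction of Cre-positive cells lacking parvalbumin while Cre-positive totals match controls.

**3. What follows a favorable result?**

Inject a fast vector, such as herpes simplex, promptly, because the duration of retention is unknown. Analyze labeled cells even when they lack parvalbumin.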